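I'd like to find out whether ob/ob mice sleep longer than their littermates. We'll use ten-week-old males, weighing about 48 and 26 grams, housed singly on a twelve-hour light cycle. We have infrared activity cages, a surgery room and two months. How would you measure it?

Your groups have very different bodies, and the usual conversion from inactivity to sleep was established in just one kind. Borrowed rules tend to return answers typical of their source. Adult landmarks, for instance, put the polarity reversal of slow brain waves too shallow in rat pups, whose cortical currents are immature.

Your heavy mutants might similarly be scored too much like their lean littermates, concealing a phenotype. That's a suspicion for ob/ob mice, which simultaneous beam and EEG recording in both genotypes would settle.

In diet-induced obesity, beam scoring can miss one to two extra hours of daily sleep, and cutoffs of 20, 30, 40 and 50 seconds all fail. Diet can also affect sleep and movement differently. I'd implant EEG/EMG electrodes for sleep and report beam counts only as locomotor activity.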